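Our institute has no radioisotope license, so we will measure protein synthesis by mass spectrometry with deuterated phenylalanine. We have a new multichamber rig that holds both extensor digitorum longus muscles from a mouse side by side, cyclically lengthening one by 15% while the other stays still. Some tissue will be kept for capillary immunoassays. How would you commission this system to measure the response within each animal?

The customary route is to fill the chambers with Krebs-Henseleit buffer and accept increased p70S6K phosphorylation as proof that everything works. That test can pass while synthesis shows no detectable rise, even with glucose and 1× MEM amino acids added. The limitation lies in the incubated muscle, so changing the detector does not remove it.

Fill every chamber with high-glucose DMEM (25 mM) at 37 °C, gassed with 95% O₂/5% CO₂. Equilibrate at optimal length for 30 minutes, then stretch for 90, renewing the medium every half hour. Label during the last 30 minutes, counting DMEM's 0.4 mM unlabeled phenylalanine when calculating precursor enrichment. Take your signaling measurements from tissue in that same medium.

Make greater incorporation on the stretched side your acceptance criterion, and size the main experiment from those paired differences and their variance. Support for DMEM comes from one group, so your rig needs this check. If only phosphorylation responds, revisit the medium before using more mice. Avoid assuming that one additive will fix Krebs, because the ingredient that matters is unidentified.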